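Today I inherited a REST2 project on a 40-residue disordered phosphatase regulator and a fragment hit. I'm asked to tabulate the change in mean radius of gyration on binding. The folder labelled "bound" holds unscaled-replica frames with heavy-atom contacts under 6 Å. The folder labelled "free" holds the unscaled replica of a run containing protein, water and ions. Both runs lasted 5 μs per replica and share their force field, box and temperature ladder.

Unbound frames taken from a run containing ligand can be about 1 Å more expanded than the protein alone, even when they look converged. Using them as the reference can mimic compaction, so I check where my free frames originated. They come from a separate, matched run with no ligand in the box, so that selection cannot have happened. The ordinary subtraction is right. I'll take the bound mean minus the free mean, combine the blocking errors in quadrature, and enter the result in the table.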